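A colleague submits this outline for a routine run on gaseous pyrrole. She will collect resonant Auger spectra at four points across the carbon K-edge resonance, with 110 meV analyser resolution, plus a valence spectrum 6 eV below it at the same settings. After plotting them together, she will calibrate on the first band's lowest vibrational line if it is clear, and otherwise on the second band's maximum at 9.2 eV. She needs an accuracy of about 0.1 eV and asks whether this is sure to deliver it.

The order of preference is right, but the fallback needs an acceptance test. Pyrrole's first origin can indeed become impossible to identify at this edge, and using an excited vibrational line by mistake would push the whole kinetic energy scale upwards. The second band's envelope changes much less, which makes its maximum the best first candidate without guaranteeing that it stays fixed.

She should build the combined plot in binding energy from calibrated photon energies, leaving the peaks where they fall. At each of the four points, she should confirm that the second maximum can be located and note how far it lies from its off-resonance position. That displacement belongs in her uncertainty. So does the precision of the reference, which matters when a value quoted as 9.2 eV must support a 0.1 eV target.

If the total fits her target, she should take BE_ref from that same maximum in the direct spectrum and add (hν − BE_ref) − KE_ref to her axis, where KE_ref is its measured kinetic energy. I recommend approval with this test added, and with a calibrant gas to be used if no band passes.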